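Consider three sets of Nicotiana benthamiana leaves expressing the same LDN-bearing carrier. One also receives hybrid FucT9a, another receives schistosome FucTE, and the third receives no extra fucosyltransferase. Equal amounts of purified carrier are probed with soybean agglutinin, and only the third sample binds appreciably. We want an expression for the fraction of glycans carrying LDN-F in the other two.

Divide single-antenna glycans into LDN (L), LDN-F (F), fucosylated terminal GlcNAc (G) and other GalNAc-free forms (T), so that L + F + G + T = 1. The lectin sees only L. Zero binding therefore gives F = 1 − G − T. Because G is substantial with FucT9a and undetectable with FucTE, identical blots can conceal different yields.

To find F, release the glycans with PNGase A and digest with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. F and G persist in the mass spectrum, with G lighter by 203 Da. F is roughly its own intensity divided by all remaining glycan intensity.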